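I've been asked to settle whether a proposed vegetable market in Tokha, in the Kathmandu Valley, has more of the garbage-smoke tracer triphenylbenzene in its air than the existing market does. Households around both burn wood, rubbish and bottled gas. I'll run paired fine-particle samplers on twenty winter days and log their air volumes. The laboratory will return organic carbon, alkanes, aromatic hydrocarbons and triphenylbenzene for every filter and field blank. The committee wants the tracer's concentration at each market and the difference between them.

The usual approach is to divide each filter's tracer mass by its air volume and compare the sites. Its flaw is that a tracer concentration doesn't tell me how much carbon came from garbage. People who want that often go on to chemical mass balance, which divides organic carbon among sources by fitting their emission profiles to several markers together.

That is where a short source list causes trouble. In such fits of Kathmandu Valley winter air, leaving out natural gas, which is assigned only a percent or two of the carbon, lifts the garbage estimate by about half with hardly any change in fit statistics. If I were fitting profiles, I would include gas and run the model both ways.

But the committee wants the concentration of one measured compound. I won't be dividing anything among sources, and no emission profile enters the arithmetic. Whatever makes the fitted estimate move, it cannot alter the mass the laboratory finds on a filter. The ordinary calculation is right for this job.

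First, I'll match the start and stop times at the two markets, so that each pair covers the same day's weather.

Second, I'll subtract the field blank from each filter's triphenylbenzene mass and divide by the sampled volume. Nanograms divided by cubic metres gives the concentration I need, with both volumes expressed on the same basis.

Third, I'll subtract the existing market's concentration from the proposed market's concentration for each day.

Fourth, I'll calculate each site's mean and the mean paired difference, with a confidence interval that allows for consecutive days being alike.

Last, I'll plot the daily pairs and label them as triphenylbenzene concentrations. I need no gas profile, and I'll send the committee the direct comparison.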